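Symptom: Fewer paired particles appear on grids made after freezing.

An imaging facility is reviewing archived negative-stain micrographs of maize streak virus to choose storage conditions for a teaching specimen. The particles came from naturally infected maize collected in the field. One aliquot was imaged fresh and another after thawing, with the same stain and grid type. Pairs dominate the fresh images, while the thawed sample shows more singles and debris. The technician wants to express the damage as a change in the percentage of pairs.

Action: Count the pairs as planned.

Pair counts become misleading when coat protein is expressed separately alongside full-length replicating DNA. That system also produces doubles, two adjacent isometric shells that can band like geminates even if the protein cannot form the geminate interface. There, only pairs with a straight junction across their whole width should count as geminate.

This specimen came from a natural infection, which yields almost entirely true geminates. Its pairs can reasonably be taken at face value, without a separate classification of every junction.

Code the micrographs so that the scorer does not know the treatment, and select fields with comparable staining and well-separated particles. Count pairs (P) and singles (S), then calculate P/(P + S) for each aliquot. Note debris separately, and show how much the fraction varies between fields. Because a broken particle may leave two halves or nothing recognisable, treat the result as an index of preservation. If it is consistently lower after thawing, avoid that freezing procedure for the teaching specimen.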